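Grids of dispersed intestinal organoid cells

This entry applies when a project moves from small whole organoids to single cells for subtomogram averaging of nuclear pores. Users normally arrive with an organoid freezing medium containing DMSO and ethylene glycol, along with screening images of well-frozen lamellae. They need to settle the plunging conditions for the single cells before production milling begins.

People usually reuse their existing medium, but excess cryoprotectant sacrifices contrast while passing every ice inspection.

1. Expect single cells to need less, because they cool faster. Mouse 6/8-cell blastomeres vitrify dependably with 2.33% of each agent, about a third of the intact-embryo dose, but not with 1.75%.
2. Freeze a series spanning those values, because they are unvalidated for organoid cells.
3. Keep cells apart, because crowding hinders vitrification.
4. Continue downward until lamellae show crystals, then use the lowest consistently vitreous dose, which preserves the most contrast for alignment.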